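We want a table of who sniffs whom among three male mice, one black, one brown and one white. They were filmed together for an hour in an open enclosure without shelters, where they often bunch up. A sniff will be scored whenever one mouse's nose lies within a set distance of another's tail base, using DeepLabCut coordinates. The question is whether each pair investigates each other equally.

Start with what produces a recorded sniff. The nose and the tail base must both be located and assigned to the right mice. If each is recovered with probability p during contact, and we treat failures as independent for simplicity, then

recovered sniff frames ≈ p² × true sniff frames.

The table therefore depends on recovery while bodies touch. That is where multi-animal DeepLabCut struggles. It detects points, assembles bodies and links them over time, and overlap causes dropped points and swaps. Drops erase sniffs, while swaps credit the wrong mouse. Additional labels barely improve this.

Yet coat color already reveals identity, and the same three mice are always present. "The black mouse's nose" is thus a unique feature that a network can learn directly, with no assembly or linking. Single-animal mode predicts every such feature in every frame, which gives us the procedure.

1. Create a project with `multianimal=False`.
2. Define every mouse and landmark combination, such as `black_nose` and `brown_tailbase`. Nine landmarks require 27 parts. Connect the skeleton only within mice.
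3. Label all three by coat, with many contacts, adding about 200 frames per round until held-out accuracy plateaus.
4. Hand-label unseen crowded and uncrowded scenes. Accept points with the right identity and landmark within a tolerance smaller than the sniff distance.
5. Compute target match = correct points / ground-truth points, and prediction match = correct points / predicted points. Choose the model by target match, which in crowded scenes estimates p. Prediction match overlooks losses.
6. Tally misplacements, wrong parts and wrong identities separately. The first two can grow and create false sniffs, so flag jumps and implausible body lengths. Remove intervals when a mouse is absent.
7. Sum sniff frames for each ordered pair and compare the two directions.

Support for this approach is limited, and better coordinates do not guarantee better behavior scores, so verify some table entries by watching the video.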